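A methane-producing microbe's DNA can enter a groundwater sample in the laboratory and survive screening against published contaminant lists. Those lists mostly cover bacteria, and methane producers are archaea, so the intruder passes as a resident. A screen built around one kind of target can stay silent about other kinds.

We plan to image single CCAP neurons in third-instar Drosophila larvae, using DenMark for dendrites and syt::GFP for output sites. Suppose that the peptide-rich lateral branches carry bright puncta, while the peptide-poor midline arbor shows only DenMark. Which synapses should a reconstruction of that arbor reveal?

Here too, one screen is answering for two kinds of target.

| Groundwater | Neuron |
|---|---|
| Contaminant list | syt::GFP |
| Bacteria, caught | Dense-core peptide vesicles |
| Archaea, overlooked | Small clear transmitter vesicles |
| "No contaminants remain" | "No outputs here" |

The likely error is to underestimate output and call a mixed arbor purely receptive.

Expect inputs and outputs, in unknown proportions. In CCAP cells, syt::GFP probably follows mainly the peptide vesicles, so bright lateral puncta don't establish that it would reveal clear-vesicle synapses. Compare a second vesicle reporter, nsyb::GFP, with peptide staining in each region. DenMark plus nsyb::GFP without peptide suggests mixed input and output. Confirm by serial-section immunogold electron microscopy, looking for clustered clear vesicles or a dense bar opposite a postsynaptic thickening.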